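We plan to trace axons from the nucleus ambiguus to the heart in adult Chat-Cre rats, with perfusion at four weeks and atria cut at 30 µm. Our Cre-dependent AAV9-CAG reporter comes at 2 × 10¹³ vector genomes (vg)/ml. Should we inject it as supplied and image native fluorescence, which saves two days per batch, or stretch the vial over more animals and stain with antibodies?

Your choice also sets how much material goes in beside the circuits for breathing, swallowing and blood pressure, in an animal that must then live for a month. When a treatment keeps acting long after delivery, waking up well says little about tolerance. Harm can arrive during the wait, and take the measurement with it.

In mice, AAV in the ventrolateral medulla has been reported to cause sudden toxicity two to three weeks after injection. Nobody knows why, and I can only suspect that rats respond similarly. If they do, your first option could give you animals that look healthy for a fortnight and are lost before perfusion.

I would take the second option. The reported way around the problem in mice is to dilute such stocks tenfold, which still labels axons in immunostained cardiac ganglia. Mix 1 µl of yours with 9 µl of cold sterile PBS to get 2 × 10¹² vg/ml. The mouse scheme is 50 nl at each of three sites about 300 µm apart along the nucleus, so adapt the spacing to the rat. Take a few animals through all four weeks first, with humane endpoints agreed and daily checks of weight, breathing and activity. Stain for the reporter and for PGP9.5 to find the ganglia, and commit the rest only if those rats stay well and show labeled axons.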